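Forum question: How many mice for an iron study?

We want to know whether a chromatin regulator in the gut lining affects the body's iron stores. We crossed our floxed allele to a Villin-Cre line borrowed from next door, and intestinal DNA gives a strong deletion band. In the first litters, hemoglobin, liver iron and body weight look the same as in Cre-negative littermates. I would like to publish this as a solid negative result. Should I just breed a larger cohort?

Best answer: First find out how much of the lining has lost your protein. Your band shows that some cells recombined. Any crypts that escaped keep making normal epithelium, which may absorb enough iron for the whole mouse. A larger cohort would not fix that.

Villin-Cre lines are not interchangeable. With floxed Lsd1, expect the constitutive Robine line, Tg(Vil1-cre)20Syr, to spare roughly a tenth to two-fifths of the epithelium and give healthy-looking mice. Villin-Cre 1000 (JAX 021504) deletes that gene completely, causing poor weight gain and diarrhea.

Here is what I would do.

1. Get your driver's allele name or stock number. If it is the constitutive Robine line, consider importing JAX 021504 now.
2. Cross the driver to fl/fl, then cross Cre-positive fl/+ offspring to fl/fl. Expect a quarter knockouts and a quarter Cre-negative fl/fl controls.
3. Before expanding, stain Swiss rolls of duodenum, jejunum, ileum and colon from several knockouts for your protein. Stroma serves as the positive control, provided it expresses the target.
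4. Divide positive crypts by crypts scored, separately for each segment and mouse. This is the deciding step. No safe threshold is known, so continue only near zero, and change drivers if patches recur.
5. Alongside your iron measurements, weigh pups from two weeks of age, since growth deficits can emerge as they move to solid food.
6. Score escape again at the endpoint.

For an adult cross-check, use Villin-CreERT2 and gavage 2 mg of tamoxifen daily for five days, controls included. Validate it separately and allow at least four weeks for old Paneth cells to turn over. Adult loss can be milder than lifelong loss.

Compensation is inferred from one gene, and results from other labs are mixed. Recombination also depends on the floxed allele, so let your own sections decide.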